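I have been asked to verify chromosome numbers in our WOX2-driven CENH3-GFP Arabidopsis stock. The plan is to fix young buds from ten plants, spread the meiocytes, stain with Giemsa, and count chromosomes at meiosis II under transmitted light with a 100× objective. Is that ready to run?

Counting small objects inside cells makes me ask whether the cells supply impostors. Native light can corrupt a measurement, as when tissue matrix loses its own glow during gel crosslinking and masks the rising product fluorescence. But it has to reach the channel being scored.

With live CENH3-GFP, it can. A green autofluorescent dot in meiocytes, tetrads and young microspores mimics a centromere until the mid-uninucleate stage, which is why those counts belong in late uninucleate spores. Labs' experience varies, so anyone counting GFP dots should check nontransgenic buds.

I, however, will be viewing stained chromosomes by transmitted light, and collecting no fluorescence. The plan can go ahead unchanged. I will choose well-separated spreads and expect five chromosomes in each group.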